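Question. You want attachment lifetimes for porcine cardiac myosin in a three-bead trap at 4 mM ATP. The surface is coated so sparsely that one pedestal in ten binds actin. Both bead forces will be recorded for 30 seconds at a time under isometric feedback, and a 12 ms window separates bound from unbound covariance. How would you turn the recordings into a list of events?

Model answer. Simultaneous binding by several molecules is the usual concern, but such sparse coating makes it rare. The harder matter is inferring release from a proxy, since any momentary flicker in a proxy divides one event into two. Under feedback, covariance can briefly reach its unbound level while cardiac myosin remains attached. Accepting every crossing would then overstate the detachment rate.

Fit two Gaussians to each recording's covariance, and take as candidates the passages from the unbound mean to the bound mean and back. Refine their edges at the threshold of least overlap. Before any filtering, merge neighbours if their gap is below 24 ms, or two windows, and motor-bead force does not return to baseline within it. The second condition protects real quick rebindings. Finally, discard events below 24 ms, measure the rest, and carry that cutoff into the rate fit.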